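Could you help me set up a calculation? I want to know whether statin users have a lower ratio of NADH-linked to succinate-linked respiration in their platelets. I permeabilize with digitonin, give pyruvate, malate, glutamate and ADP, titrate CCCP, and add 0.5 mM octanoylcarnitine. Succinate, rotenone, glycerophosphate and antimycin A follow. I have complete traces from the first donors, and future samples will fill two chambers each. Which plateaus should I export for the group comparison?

Most people would take the plateau just before succinate as the numerator, reasoning that an extra fuel can do no harm. In permeabilized platelets, however, 0.5 mM octanoylcarnitine can depress uncoupled respiration on NADH-linked substrates. Your ratio could then suggest a weak NADH pathway that the assay itself produced, and you cannot assume both groups are affected equally.

1. In your existing traces, export the stable, fully uncoupled plateau before octanoylcarnitine as the numerator. This is the choice that matters most. Use the plateau after rotenone as the denominator, and subtract the antimycin-resistant rate from each.

2. For new donors, leave octanoylcarnitine out of that chamber. Titrate CCCP again after later substrates, especially glycerophosphate, which can raise the dose platelets need. Record the protocol version so that you can check old and new ratios before pooling them.

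3. Move fatty acid oxidation to the second chamber, before any uncoupler. Add ADP and 0.1 mM malate and take a baseline. Add octanoylcarnitine, then cytochrome c, and subtract the baseline from the resulting rate. Your earlier late additions cannot supply this value.

4. Finish both chambers uncoupled with succinate, glycerophosphate and rotenone, and compare them before adding antimycin. A mismatch may mean too little CCCP. A match cannot rule out NADH pathway inhibition, since rotenone has shut that pathway down.

5. Use spare platelets to inject octanoylcarnitine or vehicle at the uncoupled plateau. Calculate 1 − (flux after/flux before) from antimycin-corrected readings near each injection. The vehicle shows how much is drift. The effect is known only from representative traces, so there is no standard correction factor to borrow.

Then compare the groups using one ratio per donor. A downward step after octanoylcarnitine is not, by itself, evidence that statins impair fat oxidation.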